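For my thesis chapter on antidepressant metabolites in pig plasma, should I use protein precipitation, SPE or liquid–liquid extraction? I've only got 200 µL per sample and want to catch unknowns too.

Use protein precipitation. It is the least selective of the three, so it gives you the best chance of keeping unknowns, including polar glucuronides and sulfates, and it works well with small volumes.

1. Take 50 µL of plasma and keep the rest at −80 °C in single-use aliquots, which leaves enough for at least two more attempts.

2. Add 200 µL of ice-cold acetonitrile and methanol (1:1) containing an internal standard, ideally deuterated parent drug.

3. Vortex for a minute, chill at −20 °C for 20 minutes and centrifuge at about 14,000 g for 10 minutes at 4 °C.

4. Concentrate the supernatant under nitrogen at no more than 35 °C, stopping short of dryness, and make up to 50 to 100 µL in about 10 to 20% methanol. Use low-binding polypropylene, because many antidepressants are sticky amines.

5. Inject about 5 µL onto a C18 column with a water and acetonitrile gradient containing 0.1% formic acid. Collect high-resolution full-scan and MS/MS data in positive mode, with a negative run for conjugates.

Process predose or untreated pig plasma alongside, since that comparison is how you'll recognize the unknowns. Before using study samples, spike blank plasma with parent and any available metabolites before and after extraction, and compare with solvent standards to check recovery and ion suppression.

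The main drawback is a dirtier extract. If sensitivity is poor, pool some plasma across animals or time points and concentrate it by polymeric reversed-phase SPE, such as Oasis HLB, checking the flow-through and wash for losses. Mixed-mode cation exchange is cleaner for quantifying known basic metabolites, but can lose neutral and acidic ones. Liquid–liquid extraction at alkaline pH is cheap and good for parent and demethylated metabolites, but leaves most conjugates behind.

Keep samples cold and analyze them promptly, because N-oxides and some glucuronides can revert to parent, and an N-hydroxymethyl metabolite, if your drug forms one, may break down to the N-desmethyl compound. If an expected metabolite is missing, check a fresh supernatant, diluted with water and not evaporated, before calling it absent. Pigs also sulfate some phenols poorly, so don't be surprised if glucuronides dominate.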